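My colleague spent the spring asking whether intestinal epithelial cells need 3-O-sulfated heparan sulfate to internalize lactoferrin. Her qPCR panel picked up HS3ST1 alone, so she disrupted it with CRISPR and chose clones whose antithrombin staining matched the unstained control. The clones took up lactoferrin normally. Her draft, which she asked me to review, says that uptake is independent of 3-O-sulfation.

I would change that sentence to "Uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate." Her two checks can overlook the same material, since negative qPCR cannot exclude an enzyme's products and antithrombin ignores many 3-O-sulfated motifs. Such clones may keep most of their 3-O-sulfate, though how often is poorly established. Lactoferrin could be using what remains. To find out what she removed, she should compare lyase digests of parental and edited cells by LC-MS/MS with isotope-labeled standards, making sure to count the tetrasaccharides, where many of these sites end up.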